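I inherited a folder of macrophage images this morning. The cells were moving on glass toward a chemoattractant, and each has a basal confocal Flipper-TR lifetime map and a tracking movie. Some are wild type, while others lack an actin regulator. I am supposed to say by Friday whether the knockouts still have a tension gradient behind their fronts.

Even an actin-arrested cell would pass an edge-versus-middle test. Its outer 1–2 µm reads high, probably from free membrane sitting about 0.25 ns above adhered membrane. I need the long decline farther in.

I'll bin by edge distance, drop the width where pooled rear profiles are still falling, and fit each front's slope over one shared window, roughly 3–10 µm. Persistent migration should give a fall of around 0.01–0.02 ns/µm. Since that window is unvalidated, I'll check that rears are flat and that starting 1 µm deeper changes little.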